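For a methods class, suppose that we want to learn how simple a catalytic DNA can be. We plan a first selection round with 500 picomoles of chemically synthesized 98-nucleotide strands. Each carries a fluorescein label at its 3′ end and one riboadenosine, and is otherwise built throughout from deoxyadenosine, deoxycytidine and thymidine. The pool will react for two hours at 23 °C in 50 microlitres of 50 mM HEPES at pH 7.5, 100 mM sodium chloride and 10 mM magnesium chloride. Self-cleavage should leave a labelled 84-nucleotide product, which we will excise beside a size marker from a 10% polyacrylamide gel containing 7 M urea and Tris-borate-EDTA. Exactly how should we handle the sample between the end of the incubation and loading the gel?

Our reflex would be to add loading buffer, heat to about 90 °C and load. But anything that breaks the strand at the riboadenosine gives the same labelled 84-nucleotide product as a catalyst does. In a first round, true catalysts will be rare, so even slight cleavage during handling could add many inactive sequences to our band. Heat accelerates that cleavage, especially with magnesium present.

We therefore need to stop the reaction properly. We have 50 µL × 10 mM = 500 nmol of magnesium, which a loading buffer with only a few millimolar EDTA would not bind completely. An equal volume containing 40 mM EDTA supplies 50 µL × 40 mM = 2,000 nmol, a comfortable excess.

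Would we still need heat to unfold the strands? It is useful for stable G–C-rich structures, but our pool has no guanine, so it can form neither G–C pairs nor G-quadruplexes. The remaining A–T pairing should melt readily in formamide and a warm 7 M urea gel. Cytosine-rich strands can form i-motifs, but these generally need more acidic conditions than our reaction or the gel, which runs near pH 8.3. Heating thus offers little benefit, while it could still cause some background cleavage after chelation.

Should we precipitate first to remove salt and reduce the volume? Twofold dilution leaves 100/2 = 50 mM sodium chloride, plus the buffer and EDTA, which a wide preparative well should tolerate when we only need to separate 84 from 98 nucleotides. Precipitation would add handling and risk losing rare sequences.

At two hours, then, we add 50 µL of 90% formamide containing 40 mM EDTA at pH 8, mix, and leave it for about five minutes at room temperature. We load the whole sample, without heating or precipitation, into a wide, freshly flushed well of the pre-run gel. The marker should go in a matching salt and loading mixture, with an empty lane between it and the sample.

We can be fairly confident of clean separation with little added cleavage. The product will probably be too faint to see, so we cut by the marker.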